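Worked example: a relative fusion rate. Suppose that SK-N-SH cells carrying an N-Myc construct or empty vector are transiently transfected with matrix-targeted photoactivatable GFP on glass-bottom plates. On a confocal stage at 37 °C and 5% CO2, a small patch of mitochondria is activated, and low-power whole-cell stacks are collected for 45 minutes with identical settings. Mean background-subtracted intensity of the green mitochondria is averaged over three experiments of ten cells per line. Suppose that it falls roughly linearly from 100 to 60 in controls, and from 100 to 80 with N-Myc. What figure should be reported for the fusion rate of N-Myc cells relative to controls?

The controls lose 40 percentage points in 45 minutes and the N-Myc cells lose 20, but before dividing I want to know whether anything besides fusion contributes to those slopes.

Could one line be losing mitochondria during imaging? Mitophagy would quench GFP, and N-Myc might alter turnover. But turnover normally takes many hours to days, and explaining this gap would require something like a fifth of the labelled material to be affected in 45 minutes. That is implausible in warm, gassed cells under gentle illumination. Besides, I am measuring the mean intensity of the remaining green mitochondria, which removing whole organelles would barely change, and whole-cell stacks keep moving mitochondria in view.

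Bleaching deserves a thought because identical settings do not make it cancel in a ratio of declines. If both lines bleached by 5%, the corrected endpoints would be about 63 and 84, giving a ratio near 0.43. Shared bleaching therefore slightly understates the difference. At low power I expect a small correction, and total green fluorescence per cell in the existing stacks would reveal appreciable bleaching or loss.

The lines might also differ in initial network connectivity. However, GFP spreads through an already continuous matrix within seconds, which would produce an early drop rather than these steady declines.

I would report a relative fusion rate of about 0.5, or 50% of control, measured as the rate of photoactivated GFP dilution. The slopes are about 0.44 percentage points per minute with N-Myc and 0.89 with empty vector.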